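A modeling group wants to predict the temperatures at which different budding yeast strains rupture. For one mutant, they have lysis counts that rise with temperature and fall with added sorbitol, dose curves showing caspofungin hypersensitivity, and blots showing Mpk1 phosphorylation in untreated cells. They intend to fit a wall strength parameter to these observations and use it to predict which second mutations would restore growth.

Begin with what loads a wall. For a thin spherical shell, stress is σ = Pr/(2h), where P is turgor, r is radius and h is thickness. Rupture occurs when σ exceeds the material's strength S, so lysis depends on Pr/(2hS). Fitting S with P fixed turns any extra pressure into apparent weakness.

The other observations do not remove this ambiguity. Sorbitol lowers P in either case, Mpk1 responds to wall stress of either origin, and caspofungin blocks reinforcement that either cell needs. A glycerol-laden mutant may even have a fortified wall. We therefore need separate evidence on each cause.

1. Probe the wall. Bring washed log-phase cells to an A600 of about 0.7 in water, add 150 µg/ml Zymolyase 20T, and plot A600(t)/A600(0) beside wild type. Omit enzyme from parallel samples to reveal osmotic shock. A faster decline suggests a defect, and a slower one suggests fortification.

2. Probe the source of pressure. Quantify intracellular glycerol per unit culture density in unstressed mutant, wild-type and fps1Δ cells. Seriously impaired export should raise it severalfold.

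3. Remove that source. Delete GPD1 and GPD2 together, since either can sustain synthesis, and look for relief of all three phenotypes. Homozygous diploids give clearer lysis and acquire suppressors less readily.

4. If glycerol is implicated, separate production from escape. Add fps1Δ and compare growth at a semi-permissive temperature, searching around 34.5°C. Overproduction should aggravate fps1Δ, whereas a channel defect should add nothing. Confirm by following labeled glycerol release after hypo-osmotic shock, allowing for poorer loading in channel mutants. Fps1 abundance is no guide to its activity.

Fit a weakened wall when digestion is rapid, glycerol is normal and suppression fails. Let pressure rise when all three show the reverse, and otherwise retain both models. This alternative rests on one strain background, with turgor inferred, so check it in yours and treat fitted pressures as estimates.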